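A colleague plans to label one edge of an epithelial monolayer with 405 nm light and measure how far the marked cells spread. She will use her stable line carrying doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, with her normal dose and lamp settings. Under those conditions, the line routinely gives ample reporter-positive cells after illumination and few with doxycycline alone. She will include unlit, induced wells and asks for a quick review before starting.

The concern with Cre caged on both sides is that it can photoconvert without recombining, as it does in stable, inducible HEK293T cells. Her line already switches the reporter in response to light, well above its doxycycline-only control and under the conditions she will use. That is direct evidence of working Cre, so there is no failure to repair. Moving to a single-ended cage would take time and might add dark labelling. She should keep the construct and the unlit wells, and run the experiment as planned.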